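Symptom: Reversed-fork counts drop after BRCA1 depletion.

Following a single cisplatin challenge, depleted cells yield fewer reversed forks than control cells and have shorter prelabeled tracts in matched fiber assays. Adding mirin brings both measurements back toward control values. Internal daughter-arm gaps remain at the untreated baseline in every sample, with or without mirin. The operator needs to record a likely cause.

The likely cause is MRE11-dependent degradation of reversed forks. Recovery with mirin can mislead when repriming is elevated, for example after a pre-dose, because the inhibitor also suppresses detectable gaps and may divert forks into reversal. Here, gaps stay at baseline and do not respond to mirin, so that concern does not apply. The shortened tracts independently show nascent DNA loss, and mirin corrects both defects. Accept the counts, record the result as a loss of fork protection, and continue with the planned analysis.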